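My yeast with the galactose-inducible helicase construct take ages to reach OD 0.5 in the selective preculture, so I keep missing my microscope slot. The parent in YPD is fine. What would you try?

My best bet is the medium, since selective medium with raffinose or glycerol often gives doubling times of three hours or more, against 90 minutes in YPD. Grow a daytime starter in selective glucose, wash, and inoculate your preculture medium that evening at OD600 0.005, 0.015 and 0.05. Use whichever is nearest 0.5 next day, allowing for induction time before your slot.

To find the cause, compare your strain with an empty-vector control in selective glucose and your preculture medium.

- If both strains are slow, it is the medium or inoculum. Use fresh colonies, check the supplements, and add extra adenine for ade2 strains, which also reduces autofluorescence.
- If only the helicase strain is slow, and only without glucose, suspect leaky, toxic expression. Use pure, filter-sterilized raffinose and shorten the time off glucose, or move to a single integrated copy under full-length GAL1. A weaker promoter is not necessarily tighter: truncated GALL can leak more in raffinose, probably because Gal80 represses it less fully. If you switch promoters, repeat the growth comparison.
- If it is slow in glucose too, try two other transformants and streak on glycerol to check for petites, which also grow poorly on raffinose and galactose.

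If the construct is stably integrated, you can skip selection and grow in YP raffinose, washing into synthetic medium for imaging. And if you are running late, just induce at OD600 0.2 to 0.3 and concentrate the cells with a gentle spin, keeping that density consistent between samples.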